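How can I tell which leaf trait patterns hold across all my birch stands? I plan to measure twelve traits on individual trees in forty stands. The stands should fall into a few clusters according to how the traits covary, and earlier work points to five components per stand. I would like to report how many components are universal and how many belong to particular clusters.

Best answer: Fit all stands together with common and cluster-specific simultaneous component analysis. Separate cluster fits hide sharing: under moderate noise, identical components miss .95 congruence about half the time, even when rotated to agree maximally.

Hold the cluster count and your five components fixed, and plot explained variance as zero through five become cluster-specific. In simulations, knowing the total gives the right shared count nearly nine times in ten, against about half otherwise. Merely similar components sometimes pass as shared. Report as shared those still common where the curve flattens.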